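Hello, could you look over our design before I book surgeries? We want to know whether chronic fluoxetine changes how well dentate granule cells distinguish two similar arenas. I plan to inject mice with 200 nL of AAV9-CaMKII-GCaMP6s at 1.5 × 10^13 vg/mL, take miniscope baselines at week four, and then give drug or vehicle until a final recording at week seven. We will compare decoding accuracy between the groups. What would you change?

Switch to GCaMP6f and dilute it as far as usable signals allow. That much GCaMP6s in granule cells can trigger generalized seizures, most often six to eight weeks in, exactly when you measure your endpoint. GCaMP6f rarely does, which is worth the lost sensitivity. Vehicle controls won't rescue the design, because you could be testing fluoxetine in epileptic mice. The evidence is still modest, so first follow implanted pilots and GFP controls through your endpoint with a day or two of EEG, EMG and video every week. Report any mice that seize and analyze them separately.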